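A neuroscientist would naturally expect a labelling mixture that works in the hippocampus to work in the cerebellum. Yet with the activating vector equally dilute, cerebellar Purkinje cells can receive the fluorescent construct and stay dark, probably because they need more activator to switch it on.

Similarly, the standard reporter of Notch signalling in the fly gut lights up strongly signalling cells but leaves stem cells blank, despite their real, weaker activity. Both tests are tuned to an easy subject and turn "less" into "none".

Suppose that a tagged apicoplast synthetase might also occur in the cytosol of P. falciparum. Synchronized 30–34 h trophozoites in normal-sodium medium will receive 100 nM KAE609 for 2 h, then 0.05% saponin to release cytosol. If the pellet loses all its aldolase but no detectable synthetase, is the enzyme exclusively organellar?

Here too, an easy subject sets the conditions, so a reluctant one may register nothing. Aldolase corresponds to the hippocampal neuron, and any cytosolic synthetase to the dark Purkinje cell. A small second pool could be missed.

Aldolase loss does not establish complete release. For unknown reasons, another cytosolic enzyme can need 1 µM to leave fully, and a mostly organellar protein may show minor loss only at that dose. Validate the saponin lot for drug-dependent aldolase release, rechecking lot and stage if aldolase remains. Compare vehicle, 100 nM and 1 µM for 2 h, and judge the synthetase at 1 µM, with a soluble apicoplast marker to confirm that the organelle holds its contents.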